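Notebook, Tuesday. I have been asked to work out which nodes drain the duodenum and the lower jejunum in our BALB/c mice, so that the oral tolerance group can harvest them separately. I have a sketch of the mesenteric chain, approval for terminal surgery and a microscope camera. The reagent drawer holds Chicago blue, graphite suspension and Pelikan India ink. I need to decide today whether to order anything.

I need something that both stays local and drains, and nothing in that drawer is a good bet. Chicago blue at 2%, like Evans blue, would spread and blur the territories. Graphite and Pelikan would leave tidy spots and unmarked nodes.

I will order AMI Chinese calligraphy ink, which should blacken the draining node within seconds of a 10 µl subserosal injection. That expectation rests on visual observations of single brands, so I will try the ileum first. If the spot stays compact and its vessel and node darken within a minute, I can start mapping.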